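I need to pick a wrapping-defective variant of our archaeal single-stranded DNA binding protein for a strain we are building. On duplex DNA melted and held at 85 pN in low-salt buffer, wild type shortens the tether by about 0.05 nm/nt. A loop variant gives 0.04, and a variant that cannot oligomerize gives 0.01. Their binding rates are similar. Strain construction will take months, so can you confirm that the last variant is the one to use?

The usual approach ranks variants by shortening, but that assumes all the lost length comes from wrapping. Your melted tether probably retains its slack complement. Protein that joins the strands spreads the load over both, shortening the tether. Your favorite variant might wrap normally and merely fail to join strands.

Start by fitting bare single-stranded DNA in your buffer to x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). With typical values for 50 mM sodium (L = 0.565 nm/nt, p = 0.72 nm, S = 800 pN, kT = 4.11 pN·nm), complete coupling gives x(85) − x(42.5) ≈ 0.05 nm/nt. Wild type matches this, and both variants could reflect partial coupling. That remains an inference, so test it before building anything.

Overstretch a construct with two nicks in one strand to shed the segment between them. Verify the bare tether against the model, then measure all three proteins at 85 pN in your buffer. Use binding and washout rates to establish comparable, high occupancy. If the differences vanish, your ranking depended on the second strand.

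Finally, compare them at several lower forces, where wrapping is easier to detect. Choose a variant only if it binds well yet compacts this lone strand less.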